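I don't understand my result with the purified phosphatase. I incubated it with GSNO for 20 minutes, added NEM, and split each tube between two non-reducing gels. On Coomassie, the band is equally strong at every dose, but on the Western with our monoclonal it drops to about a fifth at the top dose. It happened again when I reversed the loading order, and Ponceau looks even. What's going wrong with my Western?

Probably nothing is wrong with your Western. Even Coomassie and Ponceau staining, plus the reversed loading, suggest that GSNO is changing the monoclonal's epitope, through S-nitrosylation, glutathionylation or an intramolecular disulfide. Nitrosothiols readily react with thiols to form disulfides, so don't assume nitrosylation.

- Split control and top-dose samples three ways before adding NEM. Give them vehicle, 20 mM ascorbate or 20 mM DTT for 30 minutes at 25 °C, then desalt, alkylate and blot everything. Recovery with DTT alone supports a disulfide, including glutathionylation, while recovery with ascorbate suggests nitrosylation. Check the ascorbate on a known nitrosothiol.
- If signal stays low, suspect irreversible oxidation, and confirm that your GSNO is freshly made.
- Probe with a polyclonal or tag antibody, which should give even bands, and check whether the monoclonal's epitope contains a cysteine.

Intact mass spectrometry can distinguish nitrosylation (+29 Da) from glutathionylation (+305 Da), allowing for NEM adducts. Keep samples dark and unheated, and use Coomassie to quantify the protein. If DTT restores the signal, report percent band loss against untreated, since an oxidized/(oxidized + reduced) ratio misses undetected protein.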